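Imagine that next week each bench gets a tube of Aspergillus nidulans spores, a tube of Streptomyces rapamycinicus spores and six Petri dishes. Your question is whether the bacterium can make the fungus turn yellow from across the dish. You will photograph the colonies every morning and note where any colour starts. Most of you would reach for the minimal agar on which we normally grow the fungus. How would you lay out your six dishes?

Leave the food out of most of the dish. The bacterium releases polaramycin B, and on nutrient-free agar you see the thin mycelium turn yellow on the side facing it, before they meet. In the thick growth you get on minimal agar, that colour seems far harder to spot, so you might wrongly decide that nothing crossed the gap. Perhaps each cell gets less inducer, or perhaps the thickness hides the pigment.

So your agar gets just three salts: 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Punch two 15 mm wells opposite each other. One takes Aspergillus minimal agar with any supplements the strain needs, and the other takes M79 agar. Put 1 µL of fungal spores at 5 × 10⁶/mL on the first, and 1 µL of bacterial spores at 5 × 10⁸/mL on the second.

Leave the bacterium off three dishes, because you must know whether the fungus colours by itself. Give all six a week at 30°C, and call it induction when yellow appears across the gap only in the paired dishes.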